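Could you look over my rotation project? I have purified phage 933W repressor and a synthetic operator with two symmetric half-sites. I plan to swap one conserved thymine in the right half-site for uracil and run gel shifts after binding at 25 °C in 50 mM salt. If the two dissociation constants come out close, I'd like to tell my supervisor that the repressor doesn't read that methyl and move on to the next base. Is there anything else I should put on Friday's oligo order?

What catches my eye is the protein, because 933W repressor is exactly where that inference is known to fail. At one conserved position, uracil hardly reduces affinity, although the substituted half-site becomes extremely sensitive to DNase I once repressor binds. Putting C:G there costs more than fivefold in affinity, and 5-methylcytosine wins it all back.

Make two more operators, with C:G and 5-methyl-C:G at your position, and titrate them side by side. If the methylated one binds clearly more tightly, you have methyl sensitivity that uracil concealed. Describe that as support for recognition. It doesn't prove a contact, because a methyl changes stacking and shape too.

To see whether the complex changes, you can footprint the thymine, uracil and methylcytosine operators. Label one end of one strand, then digest with DNase I with no repressor and with a saturating amount. Protection of your untouched left half-site confirms binding, and differences confined to the repressor lanes indicate an altered complex.

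On Friday, add both cytosine strands and their guanine-bearing complement.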